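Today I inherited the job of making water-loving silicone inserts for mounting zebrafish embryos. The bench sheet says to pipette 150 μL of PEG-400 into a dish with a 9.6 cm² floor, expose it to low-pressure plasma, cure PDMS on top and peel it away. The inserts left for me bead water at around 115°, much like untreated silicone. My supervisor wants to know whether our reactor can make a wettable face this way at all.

A quick verdict would blame the reactor for what is probably excess liquid. That volume on that floor is about 160 μm deep, and I need 20–30 μm. Beyond roughly 50 μm, the skin fails to close or survive casting. Its wrinkles probably need to rest on the floor, although that contact is only inferred.

So I will leave the plasma settings alone. I will activate an empty dish with Ar/O2 plasma, weigh it and flood it with about 1 g of PEG. Then I will drain it under vacuum for 60 minutes, tipped with its opening facing downward at about 35°, and reweigh it.

Depth in micrometres is 10,000 × m/(1.123 × A), with m the remaining grams and A the floor area in cm². My target is therefore about 22–32 mg. PEG on the walls inflates the estimate, and I will have to tune the draining time for these small dishes.

After plasma, I will cast only on a closed, matte skin. A clear one means draining the next dish longer. Angles from several spots on the rinsed peel will then give the reactor a fair test.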